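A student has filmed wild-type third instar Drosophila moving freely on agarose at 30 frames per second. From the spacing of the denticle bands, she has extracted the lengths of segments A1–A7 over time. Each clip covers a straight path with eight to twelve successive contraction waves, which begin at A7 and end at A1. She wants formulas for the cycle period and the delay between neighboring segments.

Waves running from A7 to A1 mean forward crawling. A floss tie around the thorax is useful for backward crawling, where spontaneous bouts are too brief, but these clips already contain ample cycles and can be analyzed directly.

Each segment repeats its posterior neighbor's motion after a delay d. With A7's dominant frequency f, the period is 1/f, so a segment n places away lags by φ = 360fnd degrees. Rearranging gives φ/(360f) = nd. Obtain φ from multitaper coherence with A7, confirm significance, unwrap it, and regress φ/(360f) on n. The slope's magnitude is d.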